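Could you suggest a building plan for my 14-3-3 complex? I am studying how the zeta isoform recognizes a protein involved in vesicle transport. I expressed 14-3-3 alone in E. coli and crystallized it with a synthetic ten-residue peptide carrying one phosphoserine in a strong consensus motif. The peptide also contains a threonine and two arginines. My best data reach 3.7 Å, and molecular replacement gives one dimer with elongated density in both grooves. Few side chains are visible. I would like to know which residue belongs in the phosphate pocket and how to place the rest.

A hasty copy of a known complex can put the phosphate on the wrong residue and run the chain the wrong way. That risk arises when a peptide is fused to 14-3-3 and phosphorylated by a co-expressed kinase. Protein kinase A can apparently modify a linker serine lying just before the motif's arginines, and that segment can occupy the groove backwards. With such a fusion at your resolution, you would count residues from the folded domain and test both directions.

Your peptide, however, was synthesized with one phosphate at a defined position. There is no linker, and no kinase was present to modify the threonine. The usual approach is right, so put your phosphoserine in the pocket and build in the normal direction.

1. Refine the protein alone and calculate a difference map, which gives you a view of the grooves before any peptide can bias it.

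2. Confirm that each pocket holds a strong peak joined to the elongated density. An isolated peak could be sulfate if your crystallization solution contains it.

3. Superpose a high-resolution 14-3-3 complex with a similar motif onto each subunit, and use its peptide as the starting backbone.

4. Change the residues to match your peptide, numbering outward from the phosphoserine.

5. Delete terminal residues that lack density. Judge the two grooves separately, since one may be better ordered.

6. Refine with tight geometry and reference-model restraints, and avoid interpreting side-chain contacts that the map cannot support.

7. Calculate an omit map to confirm the backbone and phosphate, and check for clashes and strained geometry.

In your report, state that the register follows from the defined phosphorylation site and that the direction follows known complexes and is consistent with the density. You do not need competing reversed models or new constructs.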